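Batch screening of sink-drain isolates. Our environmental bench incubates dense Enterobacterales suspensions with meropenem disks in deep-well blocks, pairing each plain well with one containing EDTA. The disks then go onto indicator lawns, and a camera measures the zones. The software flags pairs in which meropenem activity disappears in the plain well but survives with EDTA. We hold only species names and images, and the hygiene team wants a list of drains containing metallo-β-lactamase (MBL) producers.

1. List flagged isolates as unconfirmed and keep interim controls in place. In a crowded well, a weak chromosomal serine enzyme may exhaust the disk, and EDTA with meropenem may suppress the cells themselves. The camera cannot distinguish that from MBL inhibition.
2. Obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR, because resistance with an MBL gene confirms the flag.
3. Never clear a flag on susceptibility and negative PCR alone. Producers of the MBL IMP-27 can show both, so inhibitor tests or sequencing must come first.
4. Run the standard tube inactivation test with imipenem and imipenem-relebactam disks, beside known serine and MBL producers. Relebactam does not inhibit MBLs, so a restored zone supports a serine enzyme.
5. Sequence whatever remains unclear, since PCR panels can miss GES, IMI and some IMP variants.

The artifact is sparsely documented, in Citrobacter sedlakii, and its mechanism is inferred. Judge follow-up zones against the controls, because no cutoffs are validated.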